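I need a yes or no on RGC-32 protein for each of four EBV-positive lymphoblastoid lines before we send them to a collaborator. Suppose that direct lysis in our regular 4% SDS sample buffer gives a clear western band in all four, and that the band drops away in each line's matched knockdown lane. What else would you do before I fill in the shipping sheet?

I would go straight to the paperwork. Regular SDS buffer causes trouble when low RGC-32 goes unseen, as it can in latency I B cells, and adding 300 mM NaCl then brings out the band. In your case, every line already has a band that knockdown identifies as RGC-32, and you only need to establish presence. A stronger signal would change none of your answers. Keep your current buffer, file the blot with its knockdown lanes, and mark all four lines as positive.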